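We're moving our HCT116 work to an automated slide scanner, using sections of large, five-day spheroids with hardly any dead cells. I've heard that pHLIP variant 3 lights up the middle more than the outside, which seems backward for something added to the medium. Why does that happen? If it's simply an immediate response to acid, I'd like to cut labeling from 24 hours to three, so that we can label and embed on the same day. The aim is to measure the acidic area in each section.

Only part of the explanation is known. Core labeling needs the pH-responsive peptide, which inserts into membranes in acid. The non-inserting version, K-pHLIP, leaves the core unlabeled. Both label the rim about equally, so that signal is nonspecific. What remains unexplained is how the core becomes so bright despite being the hardest place to reach. Retained peptide might accumulate there enough to outweigh limited penetration, but that has not been demonstrated.

The mechanism therefore gives you no grounds for expecting the same picture at three hours. Keep the 24-hour incubation, which is workable, and run the scanner study as follows.

1. Grow the spheroids from 750 cells per well in ultra-low attachment 96-well plates, using DMEM with 10% fetal bovine serum and a 5-minute spin at 600 rpm after seeding. Day five is suitable.
2. Divide the intact spheroids into two sets. One receives 2 µM Alexa 568 pHLIP variant 3, and the other receives a matching dose of Alexa 594 K-pHLIP. Leave both for 24 hours.
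3. After two PBS washes, fix them in 4% paraformaldehyde, embed them in OCT, and take 5 µm equatorial cryosections.
4. Turn off the scanner's automatic exposure. Use constant gain and exposure, with the core below saturation.
5. Export intensity as a function of depth. With pHLIP, you should see a moderate band across the outer 50 µm, weaker signal at 50-100 µm, and a far brighter center.
6. Define the acidic area as the zone labeled by pHLIP and unlabeled in the control set. Measuring all fluorescent area would inflate your result by including the rim.

Add both peptides to their wells the day before embedding, and report the area labeled by pHLIP alone.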